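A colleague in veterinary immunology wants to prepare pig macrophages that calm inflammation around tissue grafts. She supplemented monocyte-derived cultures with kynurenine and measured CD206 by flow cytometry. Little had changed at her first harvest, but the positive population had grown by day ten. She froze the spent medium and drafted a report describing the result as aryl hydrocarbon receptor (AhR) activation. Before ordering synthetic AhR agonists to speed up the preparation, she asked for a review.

The order should wait, because these cultures do not show which molecule acted. Macrophages can turn kynurenine into quinolinate, and ten days allows a product to build up and do the work. If that happened, AhR agonists could be aimed at the wrong target. I recommend the following work.

First, compare vehicle, kynurenine, quinolinate and the later product NAD+ at matched concentrations. Start at 20 µM if that is realistic for the tissue, and stain early and late. A true intermediate should act ahead of its precursor.

Second, look for quinolinate in the frozen medium by mass spectrometry. Then follow labeled kynurenine through fresh cells and medium, and set harvest days by when the product appears. Graft cells might perform part of the pathway, so culture them separately and transfer their conditioned medium to macrophages.

Third, and most important, repeat vehicle, kynurenine and quinolinate with and without UPF648, which inhibits kynurenine 3-monooxygenase. Verify that it lowers quinolinate in pig cells. Conversion is supported if the inhibitor removes the kynurenine response and added quinolinate bypasses it. That bypass also shows that the inhibited cells can still respond.

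Fourth, measure suppression of CD8 T-cell proliferation, since CD206 alone does not establish function. Begin near five T cells per macrophage and adjust until control macrophages barely suppress.

Fifth, test the proposed route, in which released quinolinate activates NMDA receptors, Foxo1 is phosphorylated and lost, and PPARγ is freed to raise CD206. An NMDA receptor agonist should mimic quinolinate and add little alongside it, while antagonism or knockdown should abolish the effect.

This model comes mainly from small mouse experiments, with the receptor identified largely through drugs. Pig cells may differ, and AhR could still contribute. If they make no quinolinate, or respond despite confirmed inhibition, turn to direct signaling or another branch of metabolism.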